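Tagged tubulin is the natural choice for live imaging of microtubules, but in Arabidopsis pollen grains in vitro it gives largely diffuse or weak fluorescence where anti-β-tubulin staining shows filaments. This happens even with pollen-expressed TUA1, TUB1, TUB4 and TUB9 under native promoters in their own mutants, with either C-terminal GFP or N-terminal mScarlet. Several of these fusions accumulate around the vegetative nucleus and sperm cells without showing clear filaments, and only mScarlet-TUB4 and mScarlet-TUB9 show filaments in tubes. The cause isn't established, so don't assume that every tubulin construct must fail.

LAT52-driven mCherry-EB1 fusions fail in both grains and tubes: EB1a and EB1b are cytoplasmic, and EB1c sits in the vegetative nucleus. With the same promoter and tag, the MAP4 microtubule-binding domain (MBD) labels microtubules at both stages, roughly matching immunostaining.

1. To image both grains and tubes, use LAT52::mCherry-MBD, with the tag at the N-terminus. If you need green, mEGFP-MBD also works in hydrating grains.
2. Choose a line and compare it with wild-type pollen, including by immunostaining. A moderately fluorescent homozygous line works, with normal germination, tube growth rate and fertility.
3. Judge labelling after hydration. MBD is diffuse in dry grains, and its first signal around the vegetative nucleus and sperm cells is very weak. A central cage-like meshwork forms before germination, and growing tubes show long shank bundles and short subapical microtubules.
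4. For tubes alone, native-promoter mScarlet-TUB4 or mScarlet-TUB9 in the corresponding mutant is still a sound alternative or cross-check.

MBD works in Col-0 pollen in vitro, from shortly after hydration through tube growth. It is also the place to start in other accessions, other species or tubes growing in the pistil, but don't assume that the markers rank the same there. GFP-tagged Arabidopsis EB1c, for example, reportedly labels microtubules in tobacco tubes.

Results with these markers differ between labs, so check them in your own pollen. Image two or three lines of any marker you already have, beside MBD if available, in grains hydrated for 10 to 30 minutes and tubes grown for 2 hours. Confirm that any filaments or comets disappear after 15 minutes in 1.5 μM oryzalin and persist in a DMSO control.

Unless a marker you already have passes that check at every stage you need, use LAT52::mCherry-MBD to follow microtubules from grain to tube.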